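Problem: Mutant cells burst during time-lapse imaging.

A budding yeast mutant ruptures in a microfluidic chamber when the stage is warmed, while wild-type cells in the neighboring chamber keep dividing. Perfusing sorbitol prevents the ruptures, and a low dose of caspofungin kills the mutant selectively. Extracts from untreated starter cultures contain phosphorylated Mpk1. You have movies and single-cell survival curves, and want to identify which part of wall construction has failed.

Possible causes: A movie records the moment when pressure exceeds what the wall can hold, without revealing which was abnormal. Cells that retain glycerol develop high turgor and fortify their walls. They need sorbitol when heat adds stress, and they suffer when caspofungin interrupts fortification.

Action: Return to flask cultures and complete the first three steps before assigning a function.

1. Wash log-phase mutant and wild-type cells and bring them to about 0.7 A600 in water. Add Zymolyase 20T at 150 µg/ml and plot A600(t)/A600(0). Run samples without enzyme to reveal lysis from water alone.

2. Assay glycerol inside unstressed cells and divide by culture density. Include fps1Δ, which lacks the export channel. Impaired export can raise the level severalfold or more.

3. Knock out GPD1 and GPD2 together in the mutant, because either remaining gene may supply enough glycerol to sustain lysis. Repeat the imaging, drug exposure and blot. Homozygous diploids give clearer lysis and pick up fewer suppressors.

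4. Interpret the results together. Easy digestion with normal glycerol and no rescue indicates a wall defect. Resistance to digestion with high glycerol and rescue indicates a glycerol problem. Resistance alone is insufficient, because damaged walls can be remodeled.

5. If glycerol is implicated, combine the mutation with fps1Δ and compare growth at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas a loss of channel function should leave it unchanged.

6. Confirm by following labeled glycerol release after hypo-osmotic shock, correcting for the lower loading of channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, also support poor channel activity. A bright tagged-Fps1 signal does not establish activity, because poorly active protein can accumulate.

Limits: These tests infer turgor indirectly, and their support comes from a single strain background. Until they agree in yours, report constitutive wall stress of undetermined cause.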